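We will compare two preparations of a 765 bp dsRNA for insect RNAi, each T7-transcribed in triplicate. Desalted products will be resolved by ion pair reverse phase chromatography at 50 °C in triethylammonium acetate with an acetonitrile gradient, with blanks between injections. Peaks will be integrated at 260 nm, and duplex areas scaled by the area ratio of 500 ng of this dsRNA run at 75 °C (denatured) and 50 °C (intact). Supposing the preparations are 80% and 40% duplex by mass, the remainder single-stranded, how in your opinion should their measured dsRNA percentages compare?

The preparations should measure close to 80% and 40% dsRNA, a roughly twofold difference that triplicate transcriptions should resolve comfortably.

At 50 °C in triethylammonium acetate, a 765 bp duplex should stay intact and separate from single-stranded RNA. The main question is whether equal masses of the two forms give equal peak areas. They do not, because base stacking in the duplex lowers its absorbance at 260 nm. If denaturation raises absorbance by roughly 25%, uncorrected areas would give about 76% and 35%.

Your scaling deals with this directly. Running the same mass of the same sequence denatured and intact gives the factor that converts duplex area into its single-stranded equivalent. Because both measurements pass through the column, the factor also largely absorbs any consistent difference in recovery between the forms. Dividing the corrected duplex area by the sum of that area and the single-stranded area then gives a good estimate of the mass fraction.

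Could a remaining difference in response or recovery distort the comparison? Single strands retain a little more stacking at 50 °C than at 75 °C, and an excess of one strand could have a slightly different extinction coefficient. However, even a 10% overcorrection of the duplex would give only about 81.5% and 42%, while a 10% undercorrection would give about 78% and 37.5%. Both preparations would move in the same direction, by a few points against a 40-point gap. Seriously changing the result would require a large, selective loss of one form that the calibration missed, and there is no reason to expect that with desalted samples of the same RNA run under the same conditions. The blanks also guard against carryover between injections.

The method is sound for this comparison, and you can report the corrected percentages as the mean and standard deviation for each preparation.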